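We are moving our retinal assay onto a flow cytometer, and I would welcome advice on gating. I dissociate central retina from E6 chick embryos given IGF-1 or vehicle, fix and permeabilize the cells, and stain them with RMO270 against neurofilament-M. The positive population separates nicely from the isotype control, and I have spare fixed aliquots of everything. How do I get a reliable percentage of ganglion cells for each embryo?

Change the panel before refining the gates. Your bright population includes future amacrine, horizontal, bipolar and photoreceptor cells, which all make neurofilament-M transiently. That remains true on any instrument, and neither RA4 nor scatter gating will resolve it.

Use samples of matching Hamburger–Hamilton stage and dissected region. Stain the spare aliquots for Islet1, Prox1 and choline acetyltransferase (ChAT), titrating each antibody for suspensions and setting thresholds with fluorescence-minus-one controls.

Gate on intact, nucleated singlets and select the Islet1-positive events. Drop those with Prox1, which are horizontal cells, and then those with ChAT, which are the earliest cholinergic amacrine cells. Divide what remains by all nucleated singlets and multiply by 100. If ChAT is too dim to gate, cross-check with Brn3a.

In both treatment arms, make sure the selected cells lack AP2α, although this tests only for noncholinergic contaminants. The scheme comes from mainly qualitative tissue staining, so compare your estimates with matched sections, and do not extend it to E7. Your existing RMO270 percentages describe young neurons and precursors of mixed type.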